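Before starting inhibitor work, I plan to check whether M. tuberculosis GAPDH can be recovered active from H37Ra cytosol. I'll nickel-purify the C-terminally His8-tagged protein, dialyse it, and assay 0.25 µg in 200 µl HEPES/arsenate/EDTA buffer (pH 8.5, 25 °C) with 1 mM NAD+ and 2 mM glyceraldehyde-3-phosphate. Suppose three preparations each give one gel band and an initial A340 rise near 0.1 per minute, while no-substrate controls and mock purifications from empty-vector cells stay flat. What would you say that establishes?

Let's first turn the slope into chemistry. Assuming a 1 cm path, 0.1 absorbance units per minute is about 16 µM NADH per minute, or 3.2 nmol per minute in our 200 µl. Dividing by 0.25 µg gives roughly 13 µmol per minute per mg, a credible activity for GAPDH. Arsenate keeps the reaction moving forward, and the flat controls argue against substrate-independent reduction or a host enzyme that binds nickel on its own.

Now suppose we turn out to be wrong despite those controls. What could they have missed? GAPDH is a tetramer, so native H37Ra subunits could assemble with tagged ones and ride through the column. The mock purification would have no tagged partner to carry them. To mislead us, though, the tagged subunits would have to be essentially dead while native passengers supplied the activity. A single band gives no sign of a substantial untagged population, although such similar sizes may not resolve. More importantly, those passengers would themselves be M. tuberculosis GAPDH, so our answer about recovering active enzyme would hold.

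We might also wonder whether the C-terminal tag disturbs folding, assembly or substrate access. It could shift the specific activity relative to an N-terminally tagged or untagged enzyme. But it would have to nearly abolish catalysis to defeat this test, and we have substantial turnover in three preparations. Tag position would matter for a claim of exactly native kinetics, which we aren't making.

So we have established that the C-terminally His8-tagged GAPDH preparation can be reproducibly recovered from H37Ra cytosol, apparently pure by gel and catalytically active, at roughly 13 units per mg under these conditions, subject to the actual path length. That is a sound basis for starting the inhibitor work.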